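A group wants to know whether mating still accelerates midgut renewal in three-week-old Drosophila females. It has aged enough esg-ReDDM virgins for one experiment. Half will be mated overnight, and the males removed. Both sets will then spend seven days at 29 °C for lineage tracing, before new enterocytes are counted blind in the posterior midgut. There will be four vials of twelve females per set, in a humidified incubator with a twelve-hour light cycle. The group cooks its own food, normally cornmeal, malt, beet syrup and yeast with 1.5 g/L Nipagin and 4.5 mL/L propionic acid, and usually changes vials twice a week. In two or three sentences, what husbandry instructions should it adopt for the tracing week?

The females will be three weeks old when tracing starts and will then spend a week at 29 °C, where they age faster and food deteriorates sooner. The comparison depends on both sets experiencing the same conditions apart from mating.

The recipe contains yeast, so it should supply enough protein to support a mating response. The preservatives are shared too, but will they keep both kinds of vial equally clean? Mated females produce larvae that work the surface, while the virgins' food lies undisturbed in warm, humid air, seeded with microbes from old flies. A film might grow there. Since microbial stress stimulates midgut renewal, this could raise the control counts and conceal an effect of mating.

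I cannot tell from the recipe whether it will prevent that. It has been found experimentally that virgin vials can turn slimy at these preservative levels, and that roughly doubling Nipagin tends to control it. The dose is a working practice with little formal testing, and the absence of larvae is only a possible explanation. Tilting the used vials under a lamp would reveal any glossy film.

The group should cook one batch with Nipagin raised to 3 g/L, keeping propionic acid at 4.5 mL/L, and tip both sets onto fresh vials of it daily throughout the week at 29 °C. It should inspect every surface at transfer and agree beforehand to exclude and report any slimy vial. I am fairly confident that this will protect the virgin baseline, although facilities differ in how readily slime develops.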